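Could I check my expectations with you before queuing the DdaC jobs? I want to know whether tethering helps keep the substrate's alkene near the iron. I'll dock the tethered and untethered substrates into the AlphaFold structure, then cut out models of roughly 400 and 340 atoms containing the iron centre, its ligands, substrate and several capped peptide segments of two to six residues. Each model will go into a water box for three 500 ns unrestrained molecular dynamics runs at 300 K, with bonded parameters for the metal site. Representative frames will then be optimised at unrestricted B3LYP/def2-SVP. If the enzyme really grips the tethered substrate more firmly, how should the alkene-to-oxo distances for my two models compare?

An active site holds its shape because the rest of the fold packs its side chains and backbone into place. Once you cut out segments of two to six residues, that support is gone. Your bonded metal parameters will keep the iron's ligands attached, but nothing holds the other segments in position. In water at 300 K, I'd expect them to rearrange or diffuse away within nanoseconds to tens of nanoseconds, far short of 500 ns, and the substrate could leave too. B3LYP optimisation would only find a nearby minimum of each disrupted frame, without rebuilding the pocket.

A firmer grip in the real enzyme should give a narrower, probably shorter, alkene-to-oxo distance distribution. Your two models needn't show that, however. Both will probably wander widely, and any difference could simply reflect how the loose fragments stick together.

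I'd hold the jobs and run the dynamics on the whole protein with each substrate. Compare distances there, then optimise representative frames by QM/MM or as clusters with their boundary atoms fixed.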